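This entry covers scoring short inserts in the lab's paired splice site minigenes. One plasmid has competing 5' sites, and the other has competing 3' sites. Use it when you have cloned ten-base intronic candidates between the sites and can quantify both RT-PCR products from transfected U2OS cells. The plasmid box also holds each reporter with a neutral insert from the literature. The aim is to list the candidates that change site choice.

1. Screen all controls and their junctions against exonic enhancers, exonic silencers and full families of conserved intronic motifs. Include the stock insert, because exonic screening alone can leave an element that suppresses the intron-proximal site and hides equally active candidates.
2. Transfect six to nine unrelated ten-base controls in triplicate in each reporter. This is the essential safeguard, since activity can occur without a known motif and varies with context.
3. Record distal / (distal + proximal) for every well, so that controls can be compared with one another.
4. Reclassify and report controls showing both a motif and its expected effect. Display other outliers, since hiding them understates background variation.
5. Compare candidates with the retained controls' mean by t test at p below 0.01. Judge magnitude against variation between controls, because replicates reflect only precision.
6. Recheck hits against the most suppressive retained control to identify the robust ones.
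7. Enter any candidate that merely matches the stock insert as unresolved until the panel is run, because both may be active.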